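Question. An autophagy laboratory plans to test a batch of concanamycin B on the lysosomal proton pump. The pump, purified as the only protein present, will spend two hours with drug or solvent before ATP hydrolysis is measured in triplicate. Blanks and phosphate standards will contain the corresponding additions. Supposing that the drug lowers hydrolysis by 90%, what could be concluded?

Model answer. The enzyme might lose activity during the wait, but the solvent control waits equally long.

The design also assigns a drug-dependent difference to a named target, which misleads when the drug reaches something else that feeds the measurement. The zinc chelator TPEN, for instance, also strips copper from cells, so copper's effects can be credited to zinc. In cellular autophagy assays, long concanamycin treatment probably alters GFP-Atg8 puncta unrelated to autophagy. There, wild-type accumulation sets the shortest exposure, and the onset of a response in an autophagy-null strain sets the longest.

That problem requires a second process, and this tube contains none. The pump is the only enzyme hydrolysing ATP, and no cell is present to respond in other ways. The two-hour incubation can stand without a null-strain pilot. Subtract the blanks, divide the drug rate by the solvent rate, and conclude that this batch inhibits the pump by about 90% at the dose tested.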